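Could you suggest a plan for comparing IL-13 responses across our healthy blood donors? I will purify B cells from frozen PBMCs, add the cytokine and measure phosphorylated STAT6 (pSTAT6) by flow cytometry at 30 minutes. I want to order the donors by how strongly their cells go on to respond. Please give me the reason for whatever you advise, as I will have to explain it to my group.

Ranking on pSTAT6 is usual, but an occasional donor signals strongly without inducing CD23 later, though donor evidence is thin. A natural truncated IL-13Rα1 isoform separates these readouts in engineered cells. In donors it is only a possible cause, and differences in survival after thawing aren't excluded.

Keep treated and untreated cultures for one day, then subtract the untreated CD23-positive percentage from the treated one in live B cells. Plot this against pSTAT6. If they agree, keep your ranking. If they repeatably disagree, rank on CD23 induction, since you want the later response.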